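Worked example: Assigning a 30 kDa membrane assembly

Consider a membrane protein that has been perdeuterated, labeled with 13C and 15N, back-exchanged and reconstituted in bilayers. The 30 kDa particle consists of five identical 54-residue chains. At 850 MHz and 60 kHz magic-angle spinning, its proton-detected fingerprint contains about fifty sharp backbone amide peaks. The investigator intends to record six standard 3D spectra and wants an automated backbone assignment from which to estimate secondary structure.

The difficulty of an assignment depends on how many distinct residues contribute signals. A single 30 kDa chain has roughly 280, and its amides often overlap. Carbon shifts grouped through those amides then become ambiguous, and automation may leave most of the protein unassigned. For such a chain, one budgets for an additional 4D CO/CA pair or 3D nitrogen-linking pair.

Here the mass comes from five copies of a short chain, and the peak count shows that the copies are equivalent. The task is that of assigning a 54-residue protein, so the investigator's plan is appropriate.

First, record (H)CANH, and use short trials to set the measuring times of the less sensitive experiments.

Second, complete the set with (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. Together, the six give each amide the CA, CO and CB shifts of its own residue and its predecessor. Reference them consistently and pick the peaks.

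Third, give FLYA the experiment definitions, the peak lists and the sequence of one chain. Suitable tolerances are 0.07 ppm for protons and 0.4 ppm for carbon and nitrogen. Perform ten runs with a population of 50 and 15,000 iterations.

Fourth, accept shifts on which at least 80% of the runs agree. A residue counts as assigned when it lies in a stretch of two or more, each having at least two assigned backbone atoms.

Finally, trace every stretch through the spectra, since a consistent answer can still be wrong, and extend the assignment manually where peaks allow. Any absent amides may be mobile or incompletely back-exchanged, and higher dimensionality would not bring them back. The confirmed shifts can then be used to estimate secondary structure.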